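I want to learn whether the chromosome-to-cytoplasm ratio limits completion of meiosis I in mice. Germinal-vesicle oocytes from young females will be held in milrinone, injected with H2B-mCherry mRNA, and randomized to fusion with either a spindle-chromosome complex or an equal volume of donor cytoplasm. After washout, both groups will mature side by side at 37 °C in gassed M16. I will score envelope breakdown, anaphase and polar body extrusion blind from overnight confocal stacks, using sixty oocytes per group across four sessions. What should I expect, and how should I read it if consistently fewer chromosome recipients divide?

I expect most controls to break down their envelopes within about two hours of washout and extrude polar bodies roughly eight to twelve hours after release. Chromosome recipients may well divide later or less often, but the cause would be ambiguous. Both groups receive the same imaging, but would they tolerate it equally? A shared stress cancels only if they do. Chromosome recipients carry more chromatin for the reporter to label and have more chromosomes to align, so a night of illumination might stall them while sparing the controls. I cannot tell whether it will, but such an effect would recur in every session, and healthy controls would not exclude it.

I will split both groups from each batch between the confocal and an unfilmed incubator dish, keeping injection, fusion, medium and timing matched. All four will be scored for polar bodies at the same hour, with chromosome spreads to confirm segregation.

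A deficit that persists unfilmed belongs to the transfer, although it could reflect the added spindle as well as the ratio. If it disappears, with an interval narrow enough to exclude a meaningful gap, I will report an imaging-dependent failure. Thirty oocytes per subgroup may leave that unresolved, in which case I will claim only that fewer divided under imaging.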